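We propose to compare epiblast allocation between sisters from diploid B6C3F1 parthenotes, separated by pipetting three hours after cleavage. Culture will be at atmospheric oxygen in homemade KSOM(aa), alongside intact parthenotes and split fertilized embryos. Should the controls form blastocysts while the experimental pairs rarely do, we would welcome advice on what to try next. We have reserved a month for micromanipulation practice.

Each control shares just one of the experimental group's two treatments. Such controls cannot clear anything that becomes inadequate only when the treatments coincide, although their health makes everything shared look innocent.

Here the shared item to question is the medium. KSOM(aa) can support both controls yet largely fail separated parthenote blastomeres, for unknown reasons and so far on one laboratory's evidence. You could spend that month perfecting a technique that was never at fault.

Change the medium first, preferably from the outset. Start with a commercial single-step human IVF product such as SAGE 1-Step, and compare it with Global on roughly 25 split parthenotes apiece, drawn from common activation batches. Keep your controls, but choose by how many parthenogenetic pairs give two blastocysts. Leave the proposal's sample size open until you have that figure.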